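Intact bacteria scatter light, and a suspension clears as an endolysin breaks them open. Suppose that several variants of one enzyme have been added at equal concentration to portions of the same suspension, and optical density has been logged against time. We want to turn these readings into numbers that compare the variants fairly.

Turbidity responds mainly to bursting, so it reports bond cleavage only indirectly. Assume that a cell bursts once enough wall damage accumulates, a plausible but unproven mechanism. Few cells then burst early, many burst around a typical time t0, and stragglers follow. Approximating those times by a logistic distribution of width τ gives a curve falling from A1 to A2:

OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]

Differentiation puts the fastest decline at t0, with magnitude (A1 − A2)/(4τ). This is the maximal rate. Half the drop has occurred by then, so the tangent there meets the starting plateau 2τ earlier. The lag is therefore t0 − 2τ.

Increasing t0 alone drives the initial slope toward zero while leaving the maximal rate and final clearing unchanged. Early slopes thus make a delayed variant look inactive, and lag and rate must be reported separately.

Estimating either requires the whole curve. Because lags can exceed an hour, record for at least three hours, correct for decay in enzyme-free cells, and fit only finished traces. That duration is a rule of thumb, so check that the slowest variant has reached its lower plateau.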